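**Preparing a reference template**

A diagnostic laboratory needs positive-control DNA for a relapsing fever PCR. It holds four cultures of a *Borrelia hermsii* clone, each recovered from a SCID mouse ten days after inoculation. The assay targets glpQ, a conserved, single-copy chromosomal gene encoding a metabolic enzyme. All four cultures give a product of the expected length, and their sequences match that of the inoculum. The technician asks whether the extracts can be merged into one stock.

Such cultures need caution when the product must represent one serotype. Silent vmp copies replace the expressed gene even in antibody-deficient hosts, so mixtures are usual by day 10. Serotype work therefore calls for earlier collection, with day 3 a provisional choice borrowed from immunocompetent mice.

The target here is glpQ, which takes no part in that gene conversion. Founder and switched cells supply the same template, and the routine checks are sufficient. The technician should merge the extracts, measure the DNA concentration and freeze aliquots.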